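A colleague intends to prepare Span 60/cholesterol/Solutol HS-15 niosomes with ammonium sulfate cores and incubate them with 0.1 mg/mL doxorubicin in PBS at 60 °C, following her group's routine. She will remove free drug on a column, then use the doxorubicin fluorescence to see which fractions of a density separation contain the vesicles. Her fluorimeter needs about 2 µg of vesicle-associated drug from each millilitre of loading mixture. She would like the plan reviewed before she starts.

The routine is adequate for this purpose. Loading such niosomes in hot PBS is a poor choice when the aim is a large payload, because only about a fifth of the doxorubicin is entrapped, against a measured value of over half at room temperature in pH 9 Tris. Here, however, the drug is only a marker. Each millilitre starts with 100 µg, so a fifth is roughly 20 µg, or ten times what she needs. The column removes the remainder before it can add to the background.

She can work as follows.

1. Dry the membrane ingredients from chloroform to a film, and hydrate in 120 mM ammonium sulfate above Span 60's transition at 53 °C.
2. Size the vesicles in the usual way, before any drug is present.
3. Exchange the outside solution for pH 7.4 PBS by gel filtration. Keep some unlabelled vesicles as a blank for scattered light.
4. Add one volume of 1 mg/mL doxorubicin to nine volumes of vesicles, and incubate for an hour at 60 °C in the dark.
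5. Cool the mixture and apply it to a fresh column in PBS. Collect the early, cloudy vesicle fractions and stop well before free drug emerges. This step deserves the most care, since most of the doxorubicin will be outside the vesicles.
6. Read a little of the pooled material, exciting near 480 nm and detecting near 590 nm, to set the instrument's gain.
7. Run the density separation promptly, with the unlabelled vesicles in a parallel tube. Subtract the corresponding blank from each fraction and locate the fluorescence peak.

Raising the entrapment would supply signal she has no use for, and would mean changing a buffer that already suits the experiment. The plan is approved as written, with loading at 60 °C in PBS.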